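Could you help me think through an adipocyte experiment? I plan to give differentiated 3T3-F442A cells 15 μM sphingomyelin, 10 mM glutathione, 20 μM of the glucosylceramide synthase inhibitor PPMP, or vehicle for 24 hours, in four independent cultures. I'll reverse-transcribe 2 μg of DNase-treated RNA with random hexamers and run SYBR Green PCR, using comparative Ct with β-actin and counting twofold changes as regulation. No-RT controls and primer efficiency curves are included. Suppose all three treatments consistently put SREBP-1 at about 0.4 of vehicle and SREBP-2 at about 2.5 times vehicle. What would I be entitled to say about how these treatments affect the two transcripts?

Both measurements are ratios to β-actin, so I first ask whether the treatments could be moving the reference. Actin expression does vary with adipocyte shape and differentiation state, which makes this a fair concern. But a reference shift multiplies both targets by the same factor. A 2.5-fold rise in actin could explain SREBP-1 at 0.4, but SREBP-2 would then really have risen about sixfold. Likewise, a fall in actin to 0.4 could explain SREBP-2, but would put SREBP-1 at 0.16. The roughly sixfold change in their ratio is independent of actin.

To erase either individual change, actin would have to move about 1.3 cycles, in the same direction under three chemically different treatments. That seems unlikely in already differentiated cells over 24 hours. Since I use equal RNA inputs, I can also look for such a shift in the raw actin Ct values. A smaller drift of about a third of a cycle could pull one target inside my twofold cutoff, so the directions are firmer than the exact magnitudes.

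I also ask whether the matching responses establish a common cause. All three treatments can plausibly affect sphingolipid balance, but glutathione also alters redox state, and PPMP can raise ceramide. That limits my explanation of the changes without undermining the measurements. DNase treatment, no-RT controls and efficiency curves cover the main amplification artefacts.

I would be entitled to say that each treatment lowers SREBP-1 mRNA by about 60% and raises SREBP-2 mRNA about 2.5-fold at 24 hours, relative to vehicle and normalised to β-actin. Both meet my criterion for regulation, in opposite directions. This describes transcript abundance, with SREBP-1a and 1c combined unless my primers distinguish them. Claims about SREBP cleavage, transcriptional activity or mediation by membrane sphingomyelin would need separate measurements.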